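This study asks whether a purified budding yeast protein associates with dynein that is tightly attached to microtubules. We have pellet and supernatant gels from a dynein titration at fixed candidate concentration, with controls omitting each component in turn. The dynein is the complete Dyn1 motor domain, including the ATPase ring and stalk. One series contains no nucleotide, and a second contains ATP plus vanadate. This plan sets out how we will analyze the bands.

A hasty result would count all pelleted candidate as dynein-bound, although some may sediment alone or bind microtubules directly. Ordinary controls will address this.

A further error arises when the microtubule-binding domain is cut from the motor and fused to seryl-tRNA synthetase. The junction then sets the alignment of the stalk helices, and four residues can switch it. A 3015–3309 fusion behaves as the weak 89:82 register and can partly conceal an interaction. Such work calls for grafting 3097–3220 onto the synthetase's coiled coil, or using 3019–3309 cross-linked through K3077C/A3250C without reductant.

Our protein is the complete motor domain. Its stalk has no artificial junction, and the absence of nucleotide gives strong binding. We will therefore keep the construct and analyze the gels as usual.

1. We will quantify bands within the stain's linear range and calculate each protein's pelleted fraction as pellet/(pellet + supernatant), correcting for the proportions loaded.
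2. We will subtract the sedimentation seen without microtubules.
3. We will check whether the candidate pellets with microtubules when dynein is omitted. If it binds through tubulin's tails, we will repeat the assay with polymer treated with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C, confirming that independent binding disappears.
4. We will plot recruited candidate against microtubule-bound dynein. ATP plus vanadate weakens dynein's attachment, so equal inputs will give unequal occupancy.
5. We will compare the two series where their occupancies overlap, extending the titration if they do not.

Recruitment that rises with bound dynein will support an association. Greater recruitment without nucleotide at matched occupancy will support a preference for the strong-binding state. Neither outcome alone will identify which part of the motor the candidate touches.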